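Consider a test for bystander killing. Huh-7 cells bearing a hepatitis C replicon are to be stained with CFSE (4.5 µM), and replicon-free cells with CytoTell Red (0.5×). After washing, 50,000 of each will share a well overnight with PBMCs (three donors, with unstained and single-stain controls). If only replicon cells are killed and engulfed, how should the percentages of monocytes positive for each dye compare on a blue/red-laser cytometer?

I'm comparing two cell populations, but also two dyes, so I need to ask whether equal uptake would give equal signals. It probably wouldn't. CFSE is a fluorescein, which dims considerably in acidic phagosomes, and it is read where monocyte autofluorescence is relatively high. The red dye is read against a lower background and need not fade at the same rate. These errors won't cancel, and I expect CFSE to miss some small or old meals. To erase the expected difference, though, nearly all engulfed replicon material would have to become invisible. Huh-7 cells are large and stain brightly at 4.5 µM, and killing should continue to supply fresh fragments overnight, so that seems unlikely.

Could monocytes turn red without any bystander being killed? Living cells shed vesicles, freshly stained cells release some dye, and a monocyte can stick to a hepatoma cell. Unstained controls don't capture these routes. They could produce a red-positive tail, or shift the whole population past a tight threshold. But they also operate for the CFSE-labelled cells, and red transfer would have to rival the uptake of dead-cell fragments to remove the contrast. With washed cells and singlet gating, I expect a smaller signal. Spectral spillover should be minor because the dyes are excited by different lasers.

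So, if only replicon cells are killed and engulfed, I expect the CFSE-positive percentage of monocytes to be clearly higher than the CytoTell Red-positive percentage, with red near its background level, though not necessarily zero. I would define that background in a co-culture where both labelled populations are replicon-free, and swap the dyes to confirm that the excess follows the replicon. I would read the result as selective uptake, without treating the ratio of the two percentages as a ratio of cells killed.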